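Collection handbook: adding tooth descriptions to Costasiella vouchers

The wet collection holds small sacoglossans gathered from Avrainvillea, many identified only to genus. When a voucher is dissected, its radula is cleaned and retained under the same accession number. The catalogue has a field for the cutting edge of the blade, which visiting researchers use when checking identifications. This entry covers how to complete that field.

The customary shortcut is to inspect the active tooth and skip the descending limb as worn. This risks a false "smooth", because in Elysia old teeth can bear denticles absent from the active one. Whether Costasiella varies likewise needs checking across several adults.

1. Mount the radula sideways and number teeth both ways from the active tooth on an overview, so observations can be relocated.
2. Examine every accessible, fully formed edge by SEM, including the entire descending limb. Neighbouring teeth may be unrepresentative, and light microscopy can miss fine denticles.
3. Log position, damage and state, tilting before accepting smooth because the angle can conceal denticles. Mark hidden, dirty or broken edges unscorable so they do not inflate the smooth count.
4. Enter denticulate over scorable teeth per limb, with coverage and resolution, so users can judge the record.
5. Catalogue a mixture as such, with images of both states, because it warns against identification by this feature alone. Reserve "smooth" for vouchers without denticles in either limb.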